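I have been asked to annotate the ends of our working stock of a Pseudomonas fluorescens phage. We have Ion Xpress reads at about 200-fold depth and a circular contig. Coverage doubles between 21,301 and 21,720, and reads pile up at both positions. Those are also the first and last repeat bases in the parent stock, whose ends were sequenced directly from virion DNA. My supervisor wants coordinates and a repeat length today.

What could make these positions wrong? A pile-up tells me where library fragments stop. When terminal DNA is underrepresented, as can happen in Ion Torrent fragment libraries, the pile-up and the coverage step can both sit some 75 bp inside the real end. With a new phage and only these reads, I would call the positions approximate and arrange run-off Sanger reactions.

But the parent's ends were read from virion DNA, independently of any library, and my peaks land on both. An inward shift would have left a gap between my peak and the known terminus. There is no gap on either side, so I can annotate in the ordinary way.

1. I will confirm that reads span the contig's join, since the assembler's cut is arbitrary.
2. For the record, I will divide mean depth over the next 100 bp by mean depth over the previous 100 bp at every position. The repeat should open with a local maximum above 1.8 and close with a minimum below 1/1.8. At each boundary, one window should exceed 1.8 times the genome average.
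3. I will tabulate read edges and record the strongest peak beside each boundary, saving the alignment to the parent with those counts.
4. I will calculate the length inclusively, which gives 21,720 − 21,301 + 1 = 420 bp.
5. I will write out the linear genome starting at 21,301, continuing once around the circle and on through 21,720, so that it has a full repeat at each end.

My supervisor can have the answer this afternoon. The termini are at contig positions 21,301 and 21,720, the direct repeat is 420 bp long, and both ends match the verified parent. I do not need new primers or an allowance for missing bases.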